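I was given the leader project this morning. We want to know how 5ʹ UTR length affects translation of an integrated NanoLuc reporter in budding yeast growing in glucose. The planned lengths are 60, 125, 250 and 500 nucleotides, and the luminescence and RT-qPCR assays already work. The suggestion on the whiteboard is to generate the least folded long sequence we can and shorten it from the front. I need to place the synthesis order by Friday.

What else would change as these get longer? An optimizer that only avoids pairing can favor cytosine-rich motifs reported to repress initiation, and I would be adding copies with every extension. A real cost of around twofold could look several times bigger. Shortening from the front could change recruitment as well.

I'll therefore exclude those motifs and upstream start codons before optimizing, junctions and ends included. Until I have a motif list, I'll allow no two cytosines in a row, remembering that this rule is unvalidated. All four leaders will share their first 45 nucleotides and start context.

Within those constraints I'll evolve the longest for low pairing and varied short subsequences, using whole-mRNA pairing probabilities. Each shorter one gets refolded and checked for motifs, composition and adenine-rich tracts. The order also needs an independently designed 250-mer and a control with a hairpin far from the cap.

Once transcript starts are confirmed, I'll plot light per mRNA. Twofold is only a guide from one reporter, but if I lose far more, I'll swap suspect segments at fixed length before interpreting it.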